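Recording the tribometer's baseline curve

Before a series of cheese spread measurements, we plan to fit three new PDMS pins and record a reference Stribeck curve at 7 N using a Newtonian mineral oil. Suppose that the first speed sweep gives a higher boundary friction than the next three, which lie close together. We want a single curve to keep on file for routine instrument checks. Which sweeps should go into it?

1. Discard the first sweep as running-in. With model cheese spreads, that sweep is kept to represent the intact sample, because the peak drops once the spread has been rubbed. This oil has no droplets or gel for sliding to alter, so the early change belongs to the new contact surfaces.
2. Average the three later sweeps at each speed, since they describe the settled contact that routine checks will use.
3. File that mean as the baseline, with the load and temperature, so that future checks use matching conditions.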